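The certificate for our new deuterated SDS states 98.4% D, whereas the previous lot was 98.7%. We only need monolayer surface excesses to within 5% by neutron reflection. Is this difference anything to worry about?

No, the difference is negligible for your purpose. SDS has 25 deuterium sites, and replacing one D with H lowers the scattering length by 10.4 fm. A drop of 0.3 percentage points therefore removes about 0.8 fm from a total of about 273 fm, or 0.3%.

In null reflecting water, the measurement gives the product of surface excess and molecular scattering length. Even if you kept the old value, your excesses would come out only 0.3% low, well inside your 5% target and smaller than the usual uncertainties from the scale factor and background.

Enter about 272 fm for the new lot, including the sodium, and carry on. You can compare results from the two lots directly, and nothing needs remeasuring on account of the deuteration.

The one thing worth checking with any new SDS is chemical purity, which the isotopic figure does not tell you. Traces of dodecanol adsorb strongly below the CMC and can shift the apparent excess by more than 5%. If you have not already tested this lot, look for a minimum in surface tension near 8 mM in pure water, and recrystallise from ethanol if you find one. Making solutions fresh helps stop it forming again by hydrolysis.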